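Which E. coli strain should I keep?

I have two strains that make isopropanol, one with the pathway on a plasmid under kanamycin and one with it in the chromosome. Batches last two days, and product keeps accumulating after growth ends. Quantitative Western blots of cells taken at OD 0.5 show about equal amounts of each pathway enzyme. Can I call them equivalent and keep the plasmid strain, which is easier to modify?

Best answer: Blot them again using cells that are just entering stationary phase, timed from each strain's own growth curve. Strains that match during early growth can separate later, and plasmid expression can fall even with kanamycin present. Your cells are still producing then, so that change could determine which is better.

Load equal soluble protein, run the old and new samples together, and divide each late signal by its early one. A ratio well below one means expression is fading. Your plasmid may hold up, so check, and follow final titers if they contradict the blot.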